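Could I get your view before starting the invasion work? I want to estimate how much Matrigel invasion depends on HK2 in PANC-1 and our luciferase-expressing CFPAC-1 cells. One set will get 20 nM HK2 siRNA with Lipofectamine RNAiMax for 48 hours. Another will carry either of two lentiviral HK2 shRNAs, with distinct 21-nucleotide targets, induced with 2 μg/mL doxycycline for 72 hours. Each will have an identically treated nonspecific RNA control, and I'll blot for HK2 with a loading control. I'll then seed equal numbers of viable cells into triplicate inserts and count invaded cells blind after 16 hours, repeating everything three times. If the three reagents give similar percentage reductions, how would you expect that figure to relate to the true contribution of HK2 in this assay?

Let's start with whether we could also be silencing HK1. The proteins are closely related, but efficient cleavage needs a near-complete match over roughly 19 to 21 nucleotides, and even related coding regions usually differ at several of those positions. Seed-mediated repression needs less matching, but distinct sequences would all have to produce similar unintended effects. That is unlikely, and a quick alignment would expose any close HK1 match.

Next we set growth against the assay time. With doubling times of roughly 30 to 50 hours, controls could multiply 1.25- to 1.45-fold in 16 hours. If knockdown halved their growth rate, final numbers would be about 10 to 17% lower, and probably less after replating onto Matrigel. That matters for a marginal result but could not explain, say, a halving of invasion.

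Then we ask whether depletion is deep and lasting enough. Invasion ends 64 hours after transfection, within the usual siRNA window, and shRNA suppression generally takes days to reverse after doxycycline withdrawal. If the blots show roughly 80 to 90% depletion, the remaining enzyme may support a little invasion. That bias opposes the growth bias, while the matched controls cover lipid and doxycycline exposure.

With strong knockdown and agreement among the three reagents, we should expect the percentage reduction to be a reasonable estimate of HK2's true contribution in each line in this assay. It may fall somewhat short of the effect of complete loss, but we have no reason to expect substantial inflation, and can proceed as planned.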